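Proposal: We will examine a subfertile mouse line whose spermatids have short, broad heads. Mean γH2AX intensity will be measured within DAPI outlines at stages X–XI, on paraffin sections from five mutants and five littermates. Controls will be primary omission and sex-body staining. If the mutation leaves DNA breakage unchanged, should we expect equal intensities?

Review: The groups differ in the shape of the region being measured. Any boundary admits some light from whatever adjoins it, and the amount depends on geometry, so shape alone can shift an average.

These nuclei are partly covered by the acrosome. If it takes up antibody, the genotype with more acrosome inside its outline will read higher, and equal breakage could be reported as a repair defect. Which genotype that would be is hard to predict.

Equal intensities are therefore not assured, because anti-γH2AX may cross-react with acrosomes. Observations in round spermatids conflict, and overlap at X–XI is untested. Your controls cannot decide it, since neither asks what else the primary binds.

Please co-stain with peanut agglutinin at about 5 µg/mL and examine confocal planes at 0.3 µm intervals, starting with normal testis. Expect real nuclear γH2AX from remodeling at steps 9–12, and compare matched steps. If signal also follows the acrosomal ridge, exclude the acrosome plus a margin for measured blur, and otherwise retain the full outline. Report excluded volume by genotype, and treat any difference that vanishes on masking as possibly acrosomal.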